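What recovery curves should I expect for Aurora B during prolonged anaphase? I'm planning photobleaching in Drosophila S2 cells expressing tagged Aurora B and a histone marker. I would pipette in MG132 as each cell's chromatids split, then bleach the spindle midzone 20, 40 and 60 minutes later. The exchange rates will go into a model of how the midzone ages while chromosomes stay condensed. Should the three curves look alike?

Expect to be bleaching cells that have left anaphase. In S2 cells at 25°C, 20 µM MG132 given at onset doesn't stop mitotic exit, probably because inhibition takes too long to develop. Your model would be fitted to the wrong stage. That schedule does hold human U2OS and hTERT-RPE1 cells at 37°C, but it doesn't transfer to yours.

I'd first try this whole procedure unchanged. Mark plenty of metaphase cells in drug-free medium and start multipoint imaging at 25°C. After the first acquisition round (5 minutes), add MG132 to 20 µM. Keep the cells that begin anaphase 30–60 minutes after addition, as those arrest for hours. Budget for losing others to metaphase arrest.

Run it once without bleaching, next to a vehicle dish, and plot outcome against time from dosing to onset to confirm your window. Look for chromatids that stay apart and condensed well after controls have exited. Held cells often revert to a metaphase-like state, so review each full movie, and fit only the curves recorded while the cell was still in anaphase.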